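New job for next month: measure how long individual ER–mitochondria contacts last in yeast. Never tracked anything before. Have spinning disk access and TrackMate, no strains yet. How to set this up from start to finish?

Use ERMES spots as your contact marker. Tag Mdm34 C-terminally with mNeonGreen at its locus, add a red matrix marker, and confirm normal tubules and glycerol growth. Avoid tagged Mmm1, which can also form spots away from mitochondria. Allow three weeks.

Image log-phase cells on concanavalin A in synthetic medium at 30°C. Start with whole-cell stacks at 0.4 µm spacing every 10 seconds for 10 minutes, at low power. If most spots outlast that, as is likely, try every minute for an hour.

In TrackMate, try the LoG detector at 0.4 µm diameter and simple LAP tracker with 0.8 µm linking and two-frame gap closing. Check twenty tracks by eye, confirming that spots stay on mitochondria and mergers aren't scored as disappearances.

Collect 30 cells from each of three cultures. Plot Kaplan-Meier curves for newly appearing spots, censoring those surviving the movie, and report pre-existing spots separately. Image fixed cells identically to reveal false disappearances from bleaching.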